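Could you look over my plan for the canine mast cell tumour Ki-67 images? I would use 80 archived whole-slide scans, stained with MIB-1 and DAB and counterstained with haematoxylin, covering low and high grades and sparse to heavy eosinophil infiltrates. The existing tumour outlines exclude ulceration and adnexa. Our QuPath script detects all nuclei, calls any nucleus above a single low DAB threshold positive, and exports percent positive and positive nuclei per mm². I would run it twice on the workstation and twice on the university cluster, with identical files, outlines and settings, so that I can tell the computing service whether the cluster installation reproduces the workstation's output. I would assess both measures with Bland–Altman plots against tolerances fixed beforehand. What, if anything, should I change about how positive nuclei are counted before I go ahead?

A single low DAB threshold will probably call some things positive that aren't proliferating tumour cells. Eosinophil granules may carry brown signal if peroxidase blocking was incomplete, and detecting every nucleus puts inflammatory cells into the denominator. If eosinophils made up a third of the cells in a heavily infiltrated tumour, a true index of 9 percent could read as 6 from dilution alone. That would matter for prognosis. But you are asking whether two installations give the same answer from the same pixels, and a wrongly counted eosinophil should be wrongly counted on both. However large that error is, it drops out of the difference.

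What could separate the machines is a different image decoder, library version or rounding behaviour, which might nudge a borderline nucleus across the threshold or split a touching pair differently. At several thousand nuclei per square millimetre, a 50 mm² outline holds a few hundred thousand, so even a hundred changed calls would move the index by only a few hundredths of a percentage point. A real fault, such as misread pixel size or dropped tiles, should generally be much larger. Dropped tiles could leave the percentage almost untouched, but they would show in positive nuclei per mm², which you are already exporting.

I also wondered whether the low threshold could hide a disagreement by making nearly everything positive. That would need it to sit below the background across most of your slides, which is unlikely for a working script. It more probably lies near the faintly stained nuclei, where small numerical differences have the best chance of showing. Your spread of grades and infiltrates gives the software both easy and awkward material, and the fixed outlines remove variation in the area selected. Running twice on each machine will distinguish variation between runs from a difference between installations, and eighty slides is ample for seeing a systematic shift.

I expect identical or nearly identical output, and I'm confident the design can tell the computing service whether that is so. Leave the counting as it is and go ahead.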